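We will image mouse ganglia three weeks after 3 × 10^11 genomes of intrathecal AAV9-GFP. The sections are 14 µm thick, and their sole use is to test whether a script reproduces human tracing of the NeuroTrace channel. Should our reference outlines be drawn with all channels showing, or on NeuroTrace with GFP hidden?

Best answer. Selecting treated cells by a marker normally makes me wary, since the worst affected may no longer display it. Receptor probes can miss impaired T cells in tumors, probably because those cells bind them poorly. With your vector and dose, some bright green neurons lack NeuroTrace and others are replaced by satellite cell nodules. That can understate transduction and mask toxicity, which is why biological studies need a GFP search and lesion scoring.

It may well happen in your sections, but it only matters if the answer depends on the absent cells. You are asking whether two readers of one channel agree, and an unstained neuron is unavailable to both. Showing GFP would give the human information that the script never gets. Trace on NeuroTrace with GFP hidden, run the script on the same images, and compare the outlines.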